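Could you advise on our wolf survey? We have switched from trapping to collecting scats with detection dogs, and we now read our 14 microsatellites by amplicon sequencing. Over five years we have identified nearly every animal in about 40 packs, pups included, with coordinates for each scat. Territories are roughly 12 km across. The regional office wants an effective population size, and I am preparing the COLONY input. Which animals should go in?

Remove one member of each first-degree pair only when the two were found within about one territory, here 12 km. A wider cutoff looks safer, since fewer siblings should mean a higher effective size (Ne). In a near-census, however, stretching it to about 25 km can lower the estimate by a third or more. The evidence is limited and the cause untested, so rerun at 10, 15 and 25 km, reporting each sample size. Favour the distance that agrees with demographic Ne, which for European wolves is roughly the pack count, here 40.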